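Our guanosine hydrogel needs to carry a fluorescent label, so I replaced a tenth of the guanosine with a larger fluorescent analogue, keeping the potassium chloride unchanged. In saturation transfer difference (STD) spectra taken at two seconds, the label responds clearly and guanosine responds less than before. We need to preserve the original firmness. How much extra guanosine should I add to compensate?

You may need none. A fibre is not a receptor with limited places, and a large label can enter it while still exchanging. Lower guanosine STD is compatible with any change in firmness, or none. I would proceed as follows.

1. Make an unlabelled control at the reduced guanosine concentration, since your substitution also diluted the gelator.
2. Measure dissolved guanosine in both matured gels by fully relaxed proton NMR with a coaxial standard. Subtract dissolved/total from one to get the solid fraction.
3. Look for rigid label in undried gel using carbon-13 cross-polarisation magic angle spinning. Broadened label peaks, together with its STD, support incorporation. At low loading, missing peaks may reflect poor sensitivity.
4. Repeat STD over 0.25–6 seconds, fit STDmax[1 − exp(−kt)], and compare STDmax × k. A single time point carries relaxation and rebinding bias.

Incorporated label with more solid guanosine could mean reinforcement, whereas extra dissolved guanosine suggests weakening. This interpretation may not transfer to your gelator, so compare moduli with the original recipe before adjusting it.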